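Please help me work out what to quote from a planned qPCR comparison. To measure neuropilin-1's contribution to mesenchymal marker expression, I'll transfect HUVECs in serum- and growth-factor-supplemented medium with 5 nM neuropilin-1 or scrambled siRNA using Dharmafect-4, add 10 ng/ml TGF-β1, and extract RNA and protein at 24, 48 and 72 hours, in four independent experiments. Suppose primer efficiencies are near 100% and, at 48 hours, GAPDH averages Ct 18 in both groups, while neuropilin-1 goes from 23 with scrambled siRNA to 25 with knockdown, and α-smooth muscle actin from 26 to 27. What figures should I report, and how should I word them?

With efficiencies near 100%, each cycle represents a twofold difference. Neuropilin-1's ΔCt against GAPDH rises from 5 to 7, giving a ΔΔCt of 2 and relative expression of 0.25. For α-smooth muscle actin, ΔCt rises from 8 to 9, giving a ΔΔCt of 1 and relative expression of 0.50.

A one-cycle difference could be misleading if the reference gene had shifted, but GAPDH is at 18 in both groups, so with equal RNA input there is no sign of that. Both groups also receive the same medium, transfection reagent and TGF-β1, which makes scrambled siRNA the appropriate baseline.

Calculate ΔΔCt within each of the four experiments, run the statistics on the paired ΔCt values, and convert the mean and confidence limits to fold changes. The averages alone cannot supply an interval or P value. These figures describe total mRNA for each gene in TGF-β1-treated cells at 48 hours, so give the protein results and other time points separately.

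I would write: "In TGF-β1-treated HUVECs at 48 hours, neuropilin-1 siRNA reduced neuropilin-1 mRNA by about 75% and α-smooth muscle actin mRNA by about 50% compared with scrambled siRNA (relative expression 0.25 and 0.50, respectively, normalised to GAPDH; four independent experiments)," adding the 95% confidence interval for each.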